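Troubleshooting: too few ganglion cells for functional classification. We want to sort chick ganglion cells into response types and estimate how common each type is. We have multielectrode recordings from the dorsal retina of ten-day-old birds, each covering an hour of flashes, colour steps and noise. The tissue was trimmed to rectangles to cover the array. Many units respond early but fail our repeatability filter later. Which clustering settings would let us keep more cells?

Check the tissue before changing the clustering. In chick retina, corners tend to launch spreading depression, a depolarising wave that crosses a piece at a few millimetres per minute and suppresses its responses. A cell silenced during the colour steps can look like a distinct type, so a looser filter could distort your proportions.

Plot flash responses against time and electrode position. Look for failure that sweeps across the array, and set affected recordings aside.

The main remedy is a differently cut piece:

1. Dissect under infrared light in oxygenated, high-magnesium Ringer, noting any folds as the retina flattens.
2. Take 2–3 mm of tissue that has never folded, or less if necessary, even if some electrodes stay bare.
3. Round every corner before transfer, and sketch the orientation instead of notching it.
4. Trim off forceps damage in a smooth curve.

Rounding rests on practical experience, and its separate benefit is unmeasured. Watch for a moving milky front, and classify only recordings whose flash responses stay stable from beginning to end.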